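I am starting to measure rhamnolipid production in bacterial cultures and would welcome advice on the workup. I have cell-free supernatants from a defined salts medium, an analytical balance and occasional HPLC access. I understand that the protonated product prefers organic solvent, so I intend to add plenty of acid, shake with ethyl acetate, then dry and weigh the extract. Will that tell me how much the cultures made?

It will only do so if the product reaches the solvent, and plenty of acid can prevent that. When the pH is too low or too high, material that is probably protein gathers between the liquids and appears to trap rhamnolipid. The water can lose nearly everything while your vial receives half or less.

Set aside some starting sample, then titrate the rest to pH 3.0 with HCl. If you go past it, come back with NaOH. Add a fifth of a volume of ethyl acetate, shake at about 250 rpm for 30 minutes at room temperature, and centrifuge. Note both volumes, take the clear top layer and save anything at the boundary.

Spend your HPLC time on the starting sample and both layers, converting each concentration to mass. Organic mass divided by starting mass is your recovery, and whatever neither layer contains is presumably trapped. On days when you can only weigh, distrust any tube with a thick middle layer.

The best pH is not firmly established, so check yours with triplicates at pH 2, 3, 4 and 5, choosing for high recovery and a clean boundary.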